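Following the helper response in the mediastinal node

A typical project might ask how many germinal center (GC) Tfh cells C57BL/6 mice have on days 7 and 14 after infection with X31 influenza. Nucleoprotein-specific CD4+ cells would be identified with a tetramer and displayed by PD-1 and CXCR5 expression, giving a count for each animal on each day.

Before counting day 7 cells as GC-Tfh, confirm GCs by B cell staining and histology. The PD-1^hi CXCR5^hi phenotype precedes GCs, and its early bearers have intermediate Bcl6, well beneath the mature level. Because laboratories report differing results, compare Bcl6 mean intensity on both days in naive, intermediate-gate and high-gate cells, with settings fixed. A high gate that fills only after GCs arise can be used as it is. Early cells with day 14 brightness are judged by GC evidence alone. Count early cells with intermediate brightness as a separate stage.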